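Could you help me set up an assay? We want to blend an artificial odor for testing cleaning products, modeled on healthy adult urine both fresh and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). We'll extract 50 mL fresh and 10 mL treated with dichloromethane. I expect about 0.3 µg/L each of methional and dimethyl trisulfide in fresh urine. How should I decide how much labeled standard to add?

You have to match a standard to a concentration that your own sample preparation may change. People usually judge that change by asking whether the analyte looks like a product of the intended reaction. But a complex sample can supply it by routes nobody has identified, and inspecting the molecule won't reveal them.

Neither of your compounds has an obvious place for conjugation, so you might spike both preparations at 0.3 µg/L. The treated samples would then typically overshoot the calibration, and your blend would be built on unreliable proportions.

Go by measured release. Despite their structures, methional rises about 11-fold under your conditions and dimethyl trisulfide about 16-fold, for reasons still unknown. Make two standard mixtures. For fresh urine, concentration times volume gives 15 ng of each label. For treated urine, multiply by the rise as well, giving 33 ng for methional and 48 ng for the trisulfide, and add these after incubation. Calibrate analyte-to-standard ratios from 1:5 to 5:1. Since the factors are approximate and donors differ widely, try several individual urines first and adjust toward 1:1.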